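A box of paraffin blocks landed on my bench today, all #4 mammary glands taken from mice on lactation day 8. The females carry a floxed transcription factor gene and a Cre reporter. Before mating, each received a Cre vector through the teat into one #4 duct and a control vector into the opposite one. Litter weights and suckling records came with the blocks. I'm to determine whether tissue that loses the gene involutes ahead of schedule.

Having only #4 makes me pause over what the answer has to cover. With an animal-wide mutation and struggling pups, I would insist on #3 as well, since thoracic glands can be regressing while inguinal markers remain normal. These mice, though, received Cre down a single duct. The deletion was made in the gland I'm holding, and the question is about that tissue. An uninjected #3 would tell me nothing about cells lacking the gene, so the usual sampling is right.

I'll start with the reporter to see how much epithelium recombined, then confirm loss of the protein. On neighboring sections I'll measure alveolar abundance and nuclei per area and stain for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I'll score blind and set each Cre gland against its opposite control, giving one difference per mouse for each measure.

To call it involution, I want alveolar loss accompanied by STAT3 activation, extra cell death and weaker pSTAT5. I'll also check that both teats were being suckled, as a teat damaged by injection could cause regression by itself. Then I can write up the result for the injected glands without requesting more tissue.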